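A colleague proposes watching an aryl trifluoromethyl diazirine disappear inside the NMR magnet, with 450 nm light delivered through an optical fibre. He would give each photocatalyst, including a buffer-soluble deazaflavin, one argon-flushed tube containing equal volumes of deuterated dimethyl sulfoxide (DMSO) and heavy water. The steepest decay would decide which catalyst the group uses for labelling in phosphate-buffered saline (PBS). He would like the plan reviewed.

Most people would reach for that convenient NMR mixture too. However, in ordinary vials, one deazaflavin takes at least three times as long to consume such a diazirine in 1:1 DMSO/water as in PBS. If that carries over to his catalyst and deuterated tubes, he will underrate its aqueous activity. He should first record each buffer-soluble catalyst in both media at 1, 2, 5 and 15 minutes, with dark controls, sampling earlier if both finish immediately. Where curves match before completion, he can keep his mixture. Where they differ either way, he should benchmark in PBS.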